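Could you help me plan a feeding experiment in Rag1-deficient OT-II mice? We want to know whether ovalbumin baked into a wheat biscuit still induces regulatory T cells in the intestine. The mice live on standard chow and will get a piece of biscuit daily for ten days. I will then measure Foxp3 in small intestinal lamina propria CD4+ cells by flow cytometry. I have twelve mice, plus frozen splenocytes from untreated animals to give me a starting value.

Give six of the twelve mice the same biscuit without ovalbumin, and use their lamina propria as your baseline.

The reason comes from Rag2-deficient DO11.10 mice. On chow, with no ovalbumin given, they can exceed wild-type mice in the Foxp3+ percentage of gut CD4+ cells, although they have no thymic Tregs and very few splenic ones. If your mice behave similarly, the frozen splenocytes would lead you to credit the biscuit with Tregs that were already there. Findings vary among labs, and the pattern isn't established for other receptors such as OT-II, so look in your own animals.

1. Before feeding begins, take spleen and small intestinal lamina propria from spare untreated mice on your chow.
2. Gate live CD4+ cells bearing the transgenic receptor and compare their Foxp3+ percentages. A clear intestinal excess is background that the spleen misses.
3. Keep both biscuit groups on that chow, and process the same intestinal segment identically.

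Report induction as the percentage in the ovalbumin group minus that in the plain biscuit group.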